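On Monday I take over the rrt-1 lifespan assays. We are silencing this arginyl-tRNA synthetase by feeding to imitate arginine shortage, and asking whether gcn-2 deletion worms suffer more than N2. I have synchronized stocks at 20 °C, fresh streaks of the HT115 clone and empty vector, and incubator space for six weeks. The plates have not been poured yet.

Habit says to induce with 1 mM IPTG, but that can deplete RRT-1 so badly that N2 dies as early as the mutant. GCN-2 presumably helps only while some tRNA charging remains, so I could spend six weeks earning a false negative.

Before pouring the big batch, I will try cultures at 0.25 mM, flanked by 0.1 and 1 mM. Each gets three hours of induction at equal density, and late L4 worms. I will pour pilot plates to match, lest standard plates push silencing back up. Support for 0.25 mM is slim, so N2's response decides: I want its life shortened by a sixth or so, well short of 40%.

At that dose the mutant may live only about a tenth less than N2, so I will budget at least 100 worms per group. Each strain also gets equally induced vector. My readouts are a log-rank comparison of treated strains and 1 − (mean days on rrt-1 / mean days on vector), backed by qRT-PCR to verify matching knockdown.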